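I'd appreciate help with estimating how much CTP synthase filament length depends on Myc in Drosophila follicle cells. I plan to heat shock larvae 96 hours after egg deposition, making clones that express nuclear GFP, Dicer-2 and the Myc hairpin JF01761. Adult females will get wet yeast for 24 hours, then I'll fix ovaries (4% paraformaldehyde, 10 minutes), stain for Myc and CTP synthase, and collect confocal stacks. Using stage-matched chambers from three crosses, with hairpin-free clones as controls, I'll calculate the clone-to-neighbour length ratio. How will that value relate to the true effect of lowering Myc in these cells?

Let's start with the denominator, since we need the neighbours to be unaffected. Follicle cells share cytoplasm through ring canals, so silencing could leak into GFP-negative cells and pull our ratio towards one. But those canals join cells of the same lineage, and we induce in larval precursors, long before these chambers form. Connected cells should therefore share a genotype, leaving little leakage across clone borders. We can also compare neighbours with those beside hairpin-free clones.

Next, we could be silencing another gene, which hairpin-free controls would not reveal. To mislead us, that hit would have to change filament length substantially by itself. This is possible, but much less likely than an effect through Myc, an established driver of nucleotide synthesis and growth. A non-overlapping hairpin would strengthen the attribution.

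So we should expect the ratio, normalised to control clones near one, to be a fair estimate of the effect of the knockdown achieved, most likely falling below one. A value of 0.6 would mean filaments about 40% shorter. Our Myc stain tells us what degree of depletion that represents, and the value includes any effect mediated by reduced cell growth. Complete Myc loss could do more.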